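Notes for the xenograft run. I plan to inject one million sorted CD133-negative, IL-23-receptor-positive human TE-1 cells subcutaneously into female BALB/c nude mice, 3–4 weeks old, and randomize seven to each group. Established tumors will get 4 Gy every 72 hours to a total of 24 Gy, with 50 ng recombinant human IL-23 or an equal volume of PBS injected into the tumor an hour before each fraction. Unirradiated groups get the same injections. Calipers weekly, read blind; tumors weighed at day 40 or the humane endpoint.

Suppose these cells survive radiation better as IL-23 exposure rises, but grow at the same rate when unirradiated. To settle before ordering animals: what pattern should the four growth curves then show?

The injected cytokine is not the only IL-23 these tumors will meet. Nude mice retain macrophages and dendritic cells, and needle injury or irradiation could prompt them to release mouse IL-23, which may activate the human receptor. However, the PBS groups receive the same punctures and radiation, so this mainly adds a shared background. To erase the comparison, it would have to nearly saturate the response. A dose of 50 ng in a 100 cubic millimeter tumor initially gives roughly 500 ng/mL, probably orders of magnitude above endogenous levels. Even substantial leakage or adsorption to the syringe should leave a large excess an hour later.

Human IL-23 can also stimulate mouse innate lymphoid cells, potentially altering inflammation and tumor growth. Six small local doses seem unlikely to make this outweigh a direct survival effect compounded over six fractions, and the unirradiated pair would expose any sizeable radiation-independent effect.

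The two unirradiated curves should therefore overlap and rise fastest. Assuming tumor-directed irradiation with the body shielded, the irradiated PBS group should show the greatest delay, stalling or shrinking before any regrowth. The irradiated IL-23 group should lie between them, regrowing earlier and carrying heavier tumors at day 40 than the irradiated PBS group. That gap should emerge during or after the 15-day course, although its size cannot be predicted from the information given.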